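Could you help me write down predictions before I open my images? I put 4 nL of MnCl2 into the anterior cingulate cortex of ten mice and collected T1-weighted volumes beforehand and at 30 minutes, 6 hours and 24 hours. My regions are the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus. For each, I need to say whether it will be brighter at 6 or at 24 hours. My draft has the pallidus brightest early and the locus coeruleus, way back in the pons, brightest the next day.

Mn(II) moves along axons at roughly 5 mm/h, judging from optic nerve, so it can cover an 8 mm route in under two hours. Even the pons can be labeled well before your 6 h scan. By 24 h, a deposit as small as yours has nearly gone. The change between those scans therefore depends on whether supply still exceeds clearance, and I would reverse both of your draft predictions.

Start by dividing each path length by 5 mm/h. Once you have confirmed that arrival falls well before 6 h, set distance aside and consider what feeds each region.

The locus coeruleus and reticular nucleus receive cortical input directly. Predict that they will be brighter at 6 h and fade as the source empties. Sparse input is no reason to expect a late peak. The pallidus and nigra lie downstream of the striatum, which takes up a heavy load and may keep passing it on. Predict that both will gain through 24 h.

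Then test those predictions as follows.

1. Align and intensity-normalize the volumes.
2. Find each injection's dark core at 30 minutes, because a shift of a millimeter can change the targets. Confirm that the site has faded by 24 h.
3. Place bilateral regions about 0.3 mm wide.
4. Calculate 100 × (S(t)/S(30 min) − 1) from mean regional intensity S. This reference discounts early diffusion.
5. Compare 6 h with 24 h in a mixed model, with animal as a random effect.
6. Inspect the fourth ventricle and neighboring tissue for spillover before attributing locus coeruleus signal to axons.

State that your predictions concern intensity, since the fraction of significantly enhanced voxels can hold steady while a region dims. The evidence for these directions is limited, and the relay explanation is tentative. Two delayed scans can show a direction of change, but they cannot locate the peak.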